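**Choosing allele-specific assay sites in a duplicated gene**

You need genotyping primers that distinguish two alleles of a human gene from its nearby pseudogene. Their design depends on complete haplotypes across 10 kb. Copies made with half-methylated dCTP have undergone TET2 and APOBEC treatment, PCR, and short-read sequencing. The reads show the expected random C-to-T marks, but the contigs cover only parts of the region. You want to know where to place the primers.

Long, enzymatically converted DNA can amplify poorly with standard nucleotides, leaving too few complete molecules to assemble. Before designing primers, check the PCR product on a gel. If the 10 kb band is faint or missing, deeper sequencing is unlikely to help.

Reamplify the original converted stock with 100 µM 5-methyl-dCTP, 100 µM dCTP, and 200 µM of each remaining nucleotide. The marks are unaffected. Use a long-range enzyme accepting uracil and methylated dCTP. Because this remedy has limited support, include an unsupplemented reaction. Choose assay sites once both haplotypes assemble fully.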